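A separation reports where material ends up, and several substances may end up together.

When enzymes extend short chains with alternating neutral and charged units, the effects on anion-exchange retention can offset each other. The products leave the column with the starting material, making a working enzyme appear idle.

Likewise, edited malaria parasites can retain the editing enzyme Cas9, bearing the same tag as the protein under study. A blot band that is probably a Cas9 fragment can then pass for that protein. Each signal is assigned to its familiar owner.

**Worked case**

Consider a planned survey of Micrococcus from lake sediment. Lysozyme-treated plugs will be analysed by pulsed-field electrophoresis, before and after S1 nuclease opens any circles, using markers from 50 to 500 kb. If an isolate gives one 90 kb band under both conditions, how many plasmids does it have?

Counting positions misses whatever shares one. Like the extended chain or the presumed fragment, a second plasmid may go unrecognized: a circle near 90 kb can stay in the untreated well and reach the existing band after S1. The answer is therefore "at least one".

Resolve the count by sequencing, then probing for each replicon separately on a Southern blot that includes the wells. A retained circle appears in the well without S1 and in the band with it. Because other circles migrate untreated, test apparent linearity with one cut remote from the putative ends. Circles yield one full-length piece, and linear plasmids two shorter pieces.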